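Does needing an ingredient prove that it works as you think? The shortened ligase HUWE1 can require a partner protein to make ubiquitin chains, even when that partner cannot perform its supposed job of carrying ubiquitin. How it helps is unknown, but simply leaving it out makes it look catalytic.

A transporter in negatively charged vesicles, at low salt, can require calcium even without its calcium sensor. Magnesium serves equally well, probably by stabilising the membrane. In each case, withholding the ingredient removes several properties, and the expected one takes the credit.

Exercise.

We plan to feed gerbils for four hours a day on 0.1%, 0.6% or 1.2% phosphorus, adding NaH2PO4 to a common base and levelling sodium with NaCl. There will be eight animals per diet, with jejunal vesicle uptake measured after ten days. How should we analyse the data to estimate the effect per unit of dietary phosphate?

Solution. This salt also has a second property, since it donates protons. The supplements add about 130 and 280 mmol of acid per kilogram, which NaCl does not imitate. Acid and phosphate climb together, so no regression can separate them. In rats on this schedule, uptake can rise with acidic high-phosphate food yet fall with pH-matched food. Evidence across laboratories is mixed and acid's responsibility unproven, but the gerbil slope might even have the wrong sign.

As with magnesium in the vesicles, hold the second property steady. Start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram for 0.6%, and 41.3 g and 17.7 g for 1.2%. Adjust all three diets to pH 7.2 in identical slurries, and balance cations. Fit uptake against phosphorus eaten on these diets, keeping a separate acidic 1.2% group to check whether formulation matters in gerbils.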